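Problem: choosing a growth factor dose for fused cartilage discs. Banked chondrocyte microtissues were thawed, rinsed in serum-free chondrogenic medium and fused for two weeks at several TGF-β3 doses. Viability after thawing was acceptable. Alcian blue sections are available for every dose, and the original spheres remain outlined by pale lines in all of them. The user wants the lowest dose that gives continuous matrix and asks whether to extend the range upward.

Likely cause: The rinse may have killed the surface cells before dosing began. Going directly into serum-free medium strips away protein along with DMSO, presumably causing oncotic shock. A thin dead layer barely lowers overall viability, yet it lines every joint and leaves lasting glycosaminoglycan-poor seams. A dose chosen from these discs could reflect thawing injury as much as growth factor need.

Remedy: Repeat the existing range with new vials before raising it. Thaw at 37 °C and keep all solutions warm. First clear the DMSO by washing each 1 mL vial's contents in 10 mL of DMSO-free medium with 90% serum. Then give five minutes in 50% serum and five minutes in 10% serum. Wash and resuspend in serum-free medium. Fuse at 2% oxygen, since 20% also gives pale joints.

Confirmation: Evidence for this injury is preliminary. At one dose, include directly rinsed and never-frozen microtissues matched for donor, age and oxygen. Look for dead rims by confocal live/dead imaging, and inspect the interfaces at day fourteen. Select a dose once thawed discs approach the fresh controls.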